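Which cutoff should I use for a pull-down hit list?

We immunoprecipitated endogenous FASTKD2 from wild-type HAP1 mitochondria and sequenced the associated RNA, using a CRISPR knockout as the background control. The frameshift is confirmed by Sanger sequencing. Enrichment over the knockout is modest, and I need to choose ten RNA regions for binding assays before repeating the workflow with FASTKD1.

Confirm that your parent contains the bait before choosing any cutoff. FASTKD2 is undetectable in some HAP1 stocks, though other labs appear to find it. Without it, you would be ranking background against background, and your later FASTKD1 knockout would lack two relatives.

Test your parental cells for the entire FASTK family by RT-PCR and immunoblot, including enriched mitochondria and a positive control such as 143B. If only the control shows FASTKD2, repeat the pull-down in an expressing line. Reblot the family in each knockout too, since relatives that rise or fall could shift your background RNA.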